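Can a fly larva live without salivary glands? Drive a cell-death gene with certain lines sold as gland-specific, and every larva dies, so you'd say no. But glandless larvae can survive on soft food. Those lines are probably killing something vital elsewhere.

Now take stool from people with short bowel syndrome. Search it for the genes of a bile acid pathway, and most of them appear even where the products are nearly missing, probably because other bacteria have similar genes. In each case, we seem to have caught more than the name on our tool promised.

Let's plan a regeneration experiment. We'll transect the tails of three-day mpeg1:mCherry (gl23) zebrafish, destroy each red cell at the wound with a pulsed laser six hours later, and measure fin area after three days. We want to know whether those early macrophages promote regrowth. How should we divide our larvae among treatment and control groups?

Before you allocate any fish, look at how we choose the victims. One marker condemns them, so whatever shares it dies too, and its contribution is credited to our target. The red reporter is our fly driver, and the unintended tissue is a subset of neutrophils. We would overstate how many macrophages we had killed, and a sham-laser group couldn't tell us which loss had altered regrowth.

Fortunately, our laser can spare a labelled cell, which a death gene cannot, so we need only a second identifier. Add mpx:GFP (i114), and about one labelled cell in seven at this wound is a neutrophil wearing both colours. With the colour-swapped lines it's nearer one in fifty. So use gl23/i114 larvae in every group, inspect single slices before firing, and treat evenly double-coloured cells as neutrophils. Then split each clutch among no laser, sham shots, and ablation of red-only cells.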